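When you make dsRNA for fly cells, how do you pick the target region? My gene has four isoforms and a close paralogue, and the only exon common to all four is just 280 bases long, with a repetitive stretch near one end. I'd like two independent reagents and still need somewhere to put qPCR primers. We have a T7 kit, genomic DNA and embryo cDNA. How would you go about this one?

I'd make one dsRNA from the clean part of the common exon, and make the second reagent a pool against other exons that together cover all four isoforms. Normally I'd choose 300 to 500 bp, but about 200 works, and you don't have room for two of those.

First trim off the repeat, especially if it is a CAN triplet run, a notorious source of off-target effects. Check what remains with SnapDragon or E-RNAi, and align it against the paralogue, avoiding perfect matches of 19 bases or more. Do the same for the pool. UTRs are good candidates because they usually diverge between paralogues, and RNA-seq data for your line may show that you only need to cover one or two isoforms.

Keep the qPCR amplicon from lying within the dsRNA, since carried-over dsRNA can be reverse transcribed and mask knockdown. You can use a different assay for each reagent, measuring the common exon after the pool, and neighbouring exons or junctions after the common dsRNA. Measure the paralogue too.

Add the T7 promoter to both primers, and amplify from genomic DNA for single exons or embryo cDNA for pieces spanning introns. Sequence the product, transcribe for four hours to overnight, treat with DNase and purify. Anneal by heating to 65°C for 30 minutes and cooling slowly, then check it on a gel. For a six-well plate, bathe a million cells per well with about 15 µg in 1 ml of serum-free medium for 45 minutes, add 2 ml of complete medium and assay after three to four days, alongside a lacZ dsRNA control.

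If the other exons are unusable, split the clean common sequence into two non-overlapping pieces of around 100 to 120 bp, using each half as the qPCR site for the other. Transfect these, because short dsRNAs are taken up less well by bathing. If only one reagent proves possible, establish specificity by rescue with a recoded cDNA.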